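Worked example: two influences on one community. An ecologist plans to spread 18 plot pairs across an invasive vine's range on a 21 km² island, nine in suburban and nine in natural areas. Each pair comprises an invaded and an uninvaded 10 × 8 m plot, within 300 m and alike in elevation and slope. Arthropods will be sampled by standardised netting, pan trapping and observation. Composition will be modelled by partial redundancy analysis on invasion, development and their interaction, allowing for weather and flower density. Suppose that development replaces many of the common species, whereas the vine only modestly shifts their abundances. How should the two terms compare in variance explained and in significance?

Development should explain considerably more variance and be clearly significant. Invasion should explain a small share, and may or may not reach significance.

Redundancy analysis measures how far apart the groups lie in species abundances. Replacing common species produces large differences along many of the most influential dimensions, whereas modest shifts in the same species produce small ones. Both factors divide the plots 18 against 18, so neither is favoured by the design.

Could neighbouring plots resemble each other simply through proximity, and so flatter the result? The closest plots are members of a pair, which lie on opposite sides of the invasion comparison, so their shared background cannot create a vine effect. For development, they count as one replicate, leaving nine per habitat. With pairs spread across the vine's range, that is ample to detect replacement of common species, and leftover spatial similarity is very unlikely to reverse the ranking.

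Permuting whole pairs for development, and plots within pairs for invasion, should thus show development as the dominant influence and the vine as a secondary one.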